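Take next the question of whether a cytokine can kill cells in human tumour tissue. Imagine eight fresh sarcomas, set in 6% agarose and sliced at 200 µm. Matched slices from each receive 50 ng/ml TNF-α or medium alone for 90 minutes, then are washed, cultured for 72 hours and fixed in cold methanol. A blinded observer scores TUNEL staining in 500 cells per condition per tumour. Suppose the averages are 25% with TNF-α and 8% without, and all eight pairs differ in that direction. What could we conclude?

Let's start with what the slices go through. We cut them, take away their blood supply and keep them for three days, and that alone will kill some cells. Could we be blaming TNF-α for this damage? The untreated slices come from the same tumours and go through the same embedding, cutting, culture and fixation, so their 8% already measures that background. At 200 µm, no cell is more than about 100 µm from a surface, which is a workable distance for oxygen diffusion. For handling to explain the result, it would have to triple the labelling, and do so selectively on the treated side. Patchy necrosis might distort one pair, but it has no reason to favour the same side eight times, an outcome with a two-sided chance probability of about 0.008. Culture stress might make cells more sensitive to TNF-α, but the extra death would still be caused by adding it.

Next we should ask what we are counting. TUNEL detects broken DNA, which appears in necrotic as well as apoptotic cells, and a sarcoma slice contains vessels, stroma and leukocytes alongside malignant cells. Neither point makes a rise of 17 percentage points go away. They matter only if we want to name the death pathway or the dying cell, for which we would add cleaved caspase-3 staining and a suitable tumour marker or morphological identification.

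So we can conclude that a 90-minute exposure to 50 ng/ml TNF-α increases cell death in cultured human sarcoma tissue, raising the TUNEL-positive fraction roughly threefold at 72 hours, with a consistent direction across these eight tumours. The answer to our question is yes. Whether the cytokine acts directly or through neighbouring cells, and whether it would shrink a tumour in a patient, are separate questions.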